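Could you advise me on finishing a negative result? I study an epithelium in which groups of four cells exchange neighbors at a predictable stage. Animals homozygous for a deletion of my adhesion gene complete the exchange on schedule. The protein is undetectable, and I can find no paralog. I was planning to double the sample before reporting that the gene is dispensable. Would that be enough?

Spend that effort on mosaics. A junction's fate can depend on its adhesion relative to competing junctions, and deleting the gene everywhere may leave that contest even. More homozygotes cannot reveal this.

Induce small, marked clones of your existing deletion. For every group, note the genotypes of the pair losing contact, the pair gaining contact, and the cells around them. Include those outer cells even if the protein never appears at the central junction.

Keep a separate tally for each position, distinguishing one mutant cell from two. An overall average could bury your only sensitive arrangement.

After wild-type exchange ends, count retained junctions, four-way stalls, and abnormal sorting as defects, and divide by all groups scored in that class. Set each fraction beside those for wild-type groups in the same tissue and your homozygotes.

Failures concentrated in mixed groups suggest that unequal adhesion disrupts exchange, without proving that natural inequality drives it. If well-sampled classes all look normal, your negative becomes stronger. Meanwhile, report normal exchange under uniform loss, with differences between neighbors untested.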